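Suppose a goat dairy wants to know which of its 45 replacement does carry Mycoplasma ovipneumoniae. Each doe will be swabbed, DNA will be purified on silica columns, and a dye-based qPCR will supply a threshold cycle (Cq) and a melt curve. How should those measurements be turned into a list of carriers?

A well receives both target DNA and whatever accompanies it through the column. With perfect doubling, tenfold less target delays amplification by log2(10), about 3.3 cycles. But dilution also thins any inhibitor, so:

Cq(diluted) − Cq(undiluted) ≈ 3.3 − cycles recovered by relieving inhibition.

A much smaller shift therefore reveals inhibition, though not its source. Strong inhibition erases the undiluted signal, while dilution can lose a scarce target. Each well covers the other's weakness.

In domestic sheep, with QIAamp DNA Mini extracts and one EvaGreen assay, undiluted nasal extracts miss most infections. In goats, this is something to check for.

Swab the nasopharynx, which generally gives less inhibition in sheep. Run each extract undiluted and at 1:10 in PCR-grade water, using 2 µl per 20 µl reaction. Accept amplification with the correct melt peak in either well.

Dilution recovers only some missed infections. Before clearing a doe, test her nasopharyngeal extract by conventional 16S or nested rpoB PCR, and sequence any product.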